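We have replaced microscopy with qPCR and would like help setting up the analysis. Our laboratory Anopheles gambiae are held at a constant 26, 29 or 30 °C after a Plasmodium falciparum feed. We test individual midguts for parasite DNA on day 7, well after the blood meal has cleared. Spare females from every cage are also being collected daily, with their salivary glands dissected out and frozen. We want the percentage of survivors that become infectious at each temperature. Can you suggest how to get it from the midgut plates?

You will need to run the frozen glands as well. A positive midgut shows that parasites established, just as a visible oocyst does. Above 28 °C, established infections often fail to deliver sporozoites to the glands, and a more sensitive midgut assay cannot tell you which ones will succeed.

1. Calculate midgut prevalence, O, at each temperature.
2. Test glands individually from 10–60 females per collection day, favouring the upper end for the hot cages. Include dissection blanks, because DNA carried over from oocysts could mimic a gland infection.
3. Plot gland prevalence by day and keep collecting until it levels off. Call that level S. A low value that is still climbing shows only delay.
4. Estimate conversion as C = S/O separately for each temperature, carrying through the uncertainty in both proportions. Report S as the eventual infectious fraction.

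Expect C to be near one at 26 °C and perhaps one in seven at 30 °C. The hot figure has limited support, so let your own plates decide. Gland positivity does not measure transmission per bite.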